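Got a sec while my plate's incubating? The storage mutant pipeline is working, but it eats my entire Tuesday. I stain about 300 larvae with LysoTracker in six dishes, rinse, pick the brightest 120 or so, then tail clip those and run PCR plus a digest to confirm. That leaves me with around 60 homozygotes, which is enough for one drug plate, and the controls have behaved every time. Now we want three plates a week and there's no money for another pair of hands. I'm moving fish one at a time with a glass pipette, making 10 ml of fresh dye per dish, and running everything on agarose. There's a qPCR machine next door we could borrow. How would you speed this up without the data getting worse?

I'd try a washout before picking, then tackle genotyping, which probably takes most of your day.

1. After rinsing, leave larvae in dye-free water for two hours, then pick those with bright olfactory placodes. At 3 dpf, npc1 nulls start only slightly brighter but retain dye as siblings fade, giving nearly pure picks. Other mutants or ages may differ, so genotype bright and dim larvae once to check.
2. Genotype after the drug readout, using whole larva lysates. If only half your picks are still homozygous, this doubles the wells and drug, but eliminates clipping. Randomise across treatments, with spares. If wells are limiting, keep clipping.
3. Replace the digest and gel with high resolution melting on a 60 to 120 bp amplicon, or KASP if the qPCR machine lacks that capability. Validate against one plate of digests, especially homozygotes versus wild types.
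4. Stain and rinse in mesh baskets, so you only pipette larvae when picking.
5. Lyse in PCR plates with a multichannel, using 50 µl of 50 mM NaOH at 95°C for 15 minutes, then 5 µl of 1 M Tris, pH 8.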